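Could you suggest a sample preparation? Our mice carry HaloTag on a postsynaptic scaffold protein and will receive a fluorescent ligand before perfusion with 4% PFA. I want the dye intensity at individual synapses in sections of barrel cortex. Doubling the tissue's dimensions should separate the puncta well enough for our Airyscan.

Standard expansion includes protease or hot SDS, an unnecessary step with this gel, which doubles without visible cracks. Anchor for an hour in 0.033 mg/ml acryloyl-X. Infiltrate on ice for 30 minutes with PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for an hour at 37°C, then give three hour-long water washes.

Results differ between labs, and another recipe typically cracks or deforms unsoftened brain in water, so substitute nothing. If a spare section enlarges evenly and stays intact, skip softening throughout.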